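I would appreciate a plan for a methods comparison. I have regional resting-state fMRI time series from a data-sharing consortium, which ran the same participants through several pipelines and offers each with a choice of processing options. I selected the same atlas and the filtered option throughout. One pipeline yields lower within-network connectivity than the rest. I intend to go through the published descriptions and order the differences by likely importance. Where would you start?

I would start with the files, since a step named on a download may never have been applied.

Get every pipeline's unfiltered output as well, and check, person by person, whether it is numerically identical to the filtered output. Use power spectra to see which series truly fall away above the upper cutoff. Then measure the pipeline gap in Fisher z twice, once as downloaded and once with identical filtering everywhere.

Lead your report with any mismatch and its share of the gap. Expect that share to be small if the gap is large, and test the published differences individually afterwards.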